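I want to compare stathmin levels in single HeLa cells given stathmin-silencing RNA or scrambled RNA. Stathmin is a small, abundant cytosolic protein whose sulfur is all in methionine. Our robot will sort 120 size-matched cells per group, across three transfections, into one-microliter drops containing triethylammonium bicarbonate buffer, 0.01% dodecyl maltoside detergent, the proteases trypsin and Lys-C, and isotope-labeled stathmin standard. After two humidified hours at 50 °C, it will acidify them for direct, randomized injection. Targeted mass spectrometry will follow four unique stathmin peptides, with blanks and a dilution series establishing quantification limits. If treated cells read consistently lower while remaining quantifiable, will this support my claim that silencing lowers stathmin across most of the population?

The instrument records the ratio of natural to labeled signal for four peptides, so I first want to know whether that ratio faithfully reflects the stathmin in one cell. Does skipping reduction and alkylation leave the protein poorly digested? Those steps deal with cysteines, and a protein whose sulfur is all in methionine has none. Stathmin is also soluble and largely disordered, so detergent lysis in a dilute buffer should expose it readily to trypsin and Lys-C. Any methionine oxidation should affect the standard in the same drop similarly.

Could evaporation or surface losses create a difference? A microliter at 50 °C can dry quickly, but the incubation is humidified, and losing water changes neither the amount of analyte nor its ratio to the standard. Dodecyl maltoside limits adsorption, the standard tracks peptide losses, and randomized injection prevents instrument drift from lining up with treatment.

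Is there enough material? An abundant protein at around a million copies or more provides at least an attomole or two, within reach of sensitive targeted measurement. Blanks and the dilution series will establish the limit, and the proposed outcome has treated cells remaining quantifiable. Missing values would therefore not be manufacturing the shift.

Can these cells speak for most of the population? Transfection is uneven, but single-cell measurements would reveal nonresponders as a group overlapping the controls. With 120 cells, the sampling uncertainty on a proportion is at most about nine percentage points either way if cells are independent, and three transfections show whether it repeats. Size matching removes the simple explanation that treated cells contain less because they are smaller, and I see nothing suggesting that it would select a rare, unusually responsive minority.

Consistently lower, quantifiable readings across the three transfections would support your claim that silencing lowers stathmin in most of the sampled population. I am quite sure the design is sound, and I would run it as described.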